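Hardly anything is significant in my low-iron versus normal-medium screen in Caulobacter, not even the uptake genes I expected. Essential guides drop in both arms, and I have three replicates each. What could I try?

My best bet is that the cells weren't really short of iron. Essential guides dropping in both arms shows that the knockdown and readout work, so first check whether the low-iron cultures actually grew more slowly. These are the causes I'd consider, in order:

1. The limitation was too mild. Trace contamination, carryover and cellular stores can support several doublings, and PYE brings its own iron. Wash the inoculum, use plastic or acid-washed flasks, and either omit iron from M2G or titrate 2,2'-dipyridyl across roughly 25 to 200 µM. Aim for growth about 30 to 50% slower, and confirm that added iron rescues it, since chelators bind other metals too.

2. Selection was too short. Essential guides drop quickly, whereas a 10% growth defect needs ten doublings to give a twofold change. Induce for a few doublings beforehand to dilute existing transporters, then keep both arms exponential for 10 to 15 doublings, harvesting at matched generations with at least 500 cells per guide at each transfer.

3. The uptake routes cover for each other. Caulobacter has dozens of TonB-dependent receptors, so single knockdowns may do little. Look at feoAB and the tonB and exbBD genes, and check whether they dropped in both arms, which would hide them in your comparison.

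4. The analysis is missing modest effects. Plot individual uptake guides against the nontargeting controls in each replicate. Consistent small shifts call for gene-level testing and longer selection, while widely scattered controls suggest a bottleneck.

Before repeating the screen, grow a nontargeting strain and a feoB knockdown across the chelator series, and measure a Fur-repressed transcript by qPCR. No induction points to insufficient limitation, while strong induction without a knockdown phenotype points to redundancy or a weak guide. Use the dose that best separates the strains. If none does, try a defined sole iron source, such as hemin or a ferric siderophore, to force dependence on one route.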